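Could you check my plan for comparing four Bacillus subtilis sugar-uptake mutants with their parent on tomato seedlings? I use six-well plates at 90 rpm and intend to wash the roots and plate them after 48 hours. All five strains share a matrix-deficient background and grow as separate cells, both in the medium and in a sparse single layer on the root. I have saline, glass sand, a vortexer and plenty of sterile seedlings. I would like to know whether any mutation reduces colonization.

Plating washed roots suits this experiment. It becomes misleading when some strains aggregate into thick root biofilms that break away during washing. Those strains lose a larger share of their cells, and judging them fairly takes images around the wash and an assay of movement onto a fresh seedling. All five of yours grow as separate cells in a sparse layer, so none has such a mass to shed. You can follow the standard procedure.

1. Set up at least six seedlings of similar size per strain, one per well. Spread the strains across plates, and include uninoculated seedlings to check sterility.
2. Inoculate at the same cell density, using cultures at the same growth stage. Shake at 90 rpm for 48 hours.
3. Give every root two slow dips in fresh medium to remove the culture liquid clinging to it. Keep the timing identical.
4. Cut off the shoot, record root length in millimeters, and place the root in 1 mL of saline with glass sand.
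5. Vortex for five minutes. Check a drop under the microscope to confirm that you have single cells.
6. Plate a tenfold dilution series and count plates with roughly 30 to 300 colonies.
7. Calculate colony-forming units (CFU) as CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length), with both volumes in mL.
8. Compare each mutant's mean log CFU/mm with the parent's, for example with Dunnett's test. Treat each seedling as one replicate, and repeat the experiment on another day.

A mutant that is consistently below the parent can be reported as a poorer colonizer in this background and medium. If you later want to claim anything about persistence in soil, you will need a pot experiment.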